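How can a test miss something that is sitting in the tube? Consider proteins moored to membranes by a lipid tail. We identify them because the tail draws them into a detergent layer. Let them aggregate, and some stay behind in the water as though tailless, probably because the lipid is enclosed. Unfold them, and nearly all enter the detergent.

Any method that grasps a molecule by one handle will undercount when that handle is out of reach. Now try a problem from anatomy.

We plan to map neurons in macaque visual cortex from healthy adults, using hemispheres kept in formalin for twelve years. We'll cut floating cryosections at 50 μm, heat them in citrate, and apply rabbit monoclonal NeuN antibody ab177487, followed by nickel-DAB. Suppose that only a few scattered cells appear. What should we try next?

Again we have a single handle, and a long opportunity for it to become buried. The antibody's site corresponds to the lipid, and crosslinked protein, possibly, to the aggregate. Our map would show thinly populated cortex where neurons are plentiful. We have already tried heating, though, so the next move is to change the probe.

In human cortex, success depends on the particular antibody, in a way that clonality won't predict. This one works after a year in formalin but can fail from five, while mouse monoclonal Abcam ab104224 can work after twenty. Even the human evidence is mixed, and for macaques this is only a suspicion.

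So confirm neurons with cresyl violet, then compare both antibodies on old and recently fixed macaque cortex, starting ab104224 at 1:5,000 for 18 hours at room temperature. Adopt it if it fills in the layers. And compare intensities only at similar fixation times, because NeuN, Iba1 and Nissl may decline while GFAP may climb.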